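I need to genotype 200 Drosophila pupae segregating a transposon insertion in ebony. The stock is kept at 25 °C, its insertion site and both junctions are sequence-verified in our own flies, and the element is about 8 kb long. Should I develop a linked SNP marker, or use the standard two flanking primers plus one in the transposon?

Typing an ebony insertion calls for a moment's thought, because an assay can miss mutants when its target is known only from an annotation. With the classical e^1 allele, dark homozygotes can give a wild-type-sized product across the listed exon 2 insertion, and so be misclassified. The reason is unknown and labs report mixed results, so anyone using e^1 should check their stock, or choose e^11 with its roughly 500 bp deletion.

That failure needs a gap between the description and the flies. Your junction sequences come from the flies themselves, so the check is already done.

Use the three-primer assay. Design clearly different product sizes and keep extension short. Wild types will give the flanking band, homozygotes the junction band, and heterozygotes both. A SNP marker would add nothing.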